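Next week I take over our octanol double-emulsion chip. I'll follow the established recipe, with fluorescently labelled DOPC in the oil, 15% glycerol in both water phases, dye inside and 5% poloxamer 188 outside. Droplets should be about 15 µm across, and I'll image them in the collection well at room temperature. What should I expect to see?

That's a lot of surfactant around an interface that has to reorganise, and an inherited dose can turn harmful when the rest of a formulation changes. The case I'm thinking of is 5% poloxamer rupturing vesicles during oil separation in glycerol-free solutions. It strikes some labs and spares others, so such recipes call for a small dye-retention trial, then 0.1% if they fail.

But has my formulation changed? Both water phases contain glycerol, so I'm using 5% in the conditions where it's known to work. I'll run it unaltered. I expect the octanol to gather into a side pocket and bud off, leaving thin fluorescent rings filled with dye.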